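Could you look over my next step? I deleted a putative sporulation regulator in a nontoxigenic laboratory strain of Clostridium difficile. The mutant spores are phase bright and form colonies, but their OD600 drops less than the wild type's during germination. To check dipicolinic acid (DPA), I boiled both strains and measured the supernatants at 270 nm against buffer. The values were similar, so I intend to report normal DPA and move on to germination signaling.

Absorbance at 270 nm counts nucleotides and proteins along with DPA, and DPA-less spores of this species can read higher than wild type before boiling. That observation rests on few mutants, but it means your match leaves DPA content open. Missing DPA could also explain the shallow OD600 drop, even in bright, viable spores.

1. Most importantly, give every preparation an unboiled control, because background differs between harvests. Use about three harvests per strain, checking spore numbers by counting.

2. From each, set up two tubes of about 2 × 10^7 spores in 1 ml. Incubate for an hour, one boiling and one at 37°C, then pellet.

3. Record both absorbances and their difference. A high starting value that barely rises suggests interference or leakage.

4. Verify with terbium. Put 10 µl of supernatant into 115 µl of Tris-buffered saline, with or without 800 µM terbium chloride, and measure after 15 minutes (excitation 270 nm, emission 545 nm). Include standards and a spiked extract.

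If the spike is recovered, base your claim on the boiled-minus-unboiled terbium result.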